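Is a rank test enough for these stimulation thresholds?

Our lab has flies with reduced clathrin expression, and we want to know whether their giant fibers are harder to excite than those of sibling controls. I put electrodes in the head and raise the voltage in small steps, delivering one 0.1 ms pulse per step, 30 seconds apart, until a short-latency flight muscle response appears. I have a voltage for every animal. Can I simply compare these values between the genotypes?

Yes. Stepping upward becomes a concern in seizure induction, where each unsuccessful step is a train of hundreds of pulses. Such trains can apparently protect against later seizures to a degree that depends on genotype, so non-responders need checking against fresh flies started at a higher voltage.

You deliver isolated pulses, widely spaced, to evoke an ordinary response. There are no trains to produce that protection, and no non-responders to interpret. Keep your protocol, plot the individual thresholds, report medians and interquartile ranges, and run a Mann–Whitney test with one value per fly.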